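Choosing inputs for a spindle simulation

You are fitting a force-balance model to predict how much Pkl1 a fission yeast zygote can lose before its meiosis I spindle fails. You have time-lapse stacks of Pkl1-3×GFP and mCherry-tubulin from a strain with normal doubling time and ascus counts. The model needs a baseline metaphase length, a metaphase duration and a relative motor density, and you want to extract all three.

Take length and duration from zygotes with untagged Pkl1, and take motor density only from a phase that the tag leaves intact. Healthy growth and asci can conceal a partly inactive motor in meiosis I. This fusion shortens the metaphase spindle, prolongs that stage and causes anaphase protrusions in nearly every zygote. Fitting those movies would build some Pkl1 loss into your baseline and distort the predicted margin.

1. Image both strains each minute until spindle breakdown, covering rich-medium mitosis, mating-medium mitosis and meiosis I.
2. Separate assembly, plateau and elongation. Within each condition, compare their lengths, durations and velocities, and count protrusions in the tubulin images.
3. If assembly agrees, make sum projections one minute before the plateau. Divide the background-subtracted, integrated GFP line scan by its tubulin counterpart, since meiotic spindles hold more tubulin.
4. Refit with the untagged dynamics, and try a range of densities, because a partly functional fusion may not accumulate at native levels.

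If the prediction depends strongly on density, confirm that input with a different tag.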